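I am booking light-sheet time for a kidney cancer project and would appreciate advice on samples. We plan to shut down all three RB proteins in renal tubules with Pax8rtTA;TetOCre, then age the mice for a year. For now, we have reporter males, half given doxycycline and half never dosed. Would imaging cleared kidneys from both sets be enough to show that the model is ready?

Imaging dosed and undosed kidneys is the natural starting point, but it misses an organ where your mutation could kill. Whatever tissue you target, this driver can recombine in thymic epithelium without doxycycline, and RB family shutdown can then enlarge the thymus enough to obstruct breathing. Add thymi, especially from undosed males, and measure the reporter-positive share of keratin-stained cells. The evidence is narrow, so verify it in your stock. If cells are labeled, examine breathing and thymic growth in a few dosed and undosed mutants before committing to a year.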